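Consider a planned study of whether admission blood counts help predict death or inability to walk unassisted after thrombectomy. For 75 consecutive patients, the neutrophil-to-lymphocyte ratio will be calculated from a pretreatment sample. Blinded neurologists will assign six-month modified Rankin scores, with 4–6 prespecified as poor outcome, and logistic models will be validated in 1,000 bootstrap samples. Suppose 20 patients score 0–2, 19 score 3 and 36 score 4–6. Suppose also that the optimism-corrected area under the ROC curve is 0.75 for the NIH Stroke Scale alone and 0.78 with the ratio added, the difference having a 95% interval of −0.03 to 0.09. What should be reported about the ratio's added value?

Let's start with where we cut the Rankin scale. Many thrombectomy studies call 3–6 poor, and moving our 19 patients who score 3 would change the split from 36 poor and 39 good to 55 and 20. That could shift the areas under the curve, so might our cut be hiding something? A score of 3 means walking unassisted, so 4–6 is exactly the outcome we set out to predict, and it was prespecified. Using 3–6 would answer a different question, about dependence.

Next we consider overfitting. With 36 events, two predictors and bootstrap correction, any remaining optimism should be small beside an interval 0.12 wide. That interval spans slight worsening, no change and a useful gain.

We should report that adding the neutrophil-to-lymphocyte ratio did not demonstrably improve discrimination over the NIH Stroke Scale for six-month death or inability to walk unassisted. The corrected area rose from 0.75 to 0.78, a difference of 0.03 (95% interval −0.03 to 0.09), in 75 patients with 36 events. Added value is unproven, and a larger cohort would be needed to establish or exclude a worthwhile gain.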